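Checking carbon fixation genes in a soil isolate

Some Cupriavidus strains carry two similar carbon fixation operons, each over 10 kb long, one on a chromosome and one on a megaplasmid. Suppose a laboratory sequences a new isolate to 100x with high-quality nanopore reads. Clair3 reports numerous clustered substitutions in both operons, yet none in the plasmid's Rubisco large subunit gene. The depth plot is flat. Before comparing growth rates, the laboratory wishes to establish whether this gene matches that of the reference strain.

Most repeats are called correctly, but length and dense variation together warrant a closer look. Chromosomal reads may align to the plasmid operon and vice versa. The plot remains flat while a true substitution loses so much support that no call is made, even between correctly called neighbours.

Begin with the fraction of reads supporting each base in both operons. A matching gene should show almost uniform reference support. Two substantial alleles, against a clean single-copy background, suggest that the operons have exchanged reads.

Repeat the calling in Medaka, choosing the model for the basecaller used. It may restore missing substitutions, although this benefit is sparsely documented. Silence from most other programs adds little, since they tend to fail in the same way.

Above all, reconstruct the operons separately. Use a spanning de novo assembly, or reads anchored well into unique sequence beside each operon, after counting that enough exist. Confirm that each pileup now has one allele per site. Lingering mixtures raise the possibility of additional copies or an impure culture. Only a match between the reconstructed gene and the reference justifies the word "identical." Without a reconstruction, the gene is unresolved.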